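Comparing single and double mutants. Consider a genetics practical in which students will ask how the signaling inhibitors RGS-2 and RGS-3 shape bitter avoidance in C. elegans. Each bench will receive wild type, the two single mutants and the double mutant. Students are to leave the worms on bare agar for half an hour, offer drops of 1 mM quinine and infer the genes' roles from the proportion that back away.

Test all four strains with both 1 and 10 mM quinine after 10, 30, 45 and 60 minutes off food, using fresh worms for each condition. Equal waits are insufficient because these strains change at different speeds. Either single mutant avoids 10 mM poorly at 10 minutes, but by 30 avoids it normally and is hypersensitive to 1 mM. The double reaches that hypersensitivity at about 45 minutes, and normal strong-dose avoidance at about 60. A half-hour snapshot can therefore mimic mutual suppression. Have students interpret the genes from the complete curves.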